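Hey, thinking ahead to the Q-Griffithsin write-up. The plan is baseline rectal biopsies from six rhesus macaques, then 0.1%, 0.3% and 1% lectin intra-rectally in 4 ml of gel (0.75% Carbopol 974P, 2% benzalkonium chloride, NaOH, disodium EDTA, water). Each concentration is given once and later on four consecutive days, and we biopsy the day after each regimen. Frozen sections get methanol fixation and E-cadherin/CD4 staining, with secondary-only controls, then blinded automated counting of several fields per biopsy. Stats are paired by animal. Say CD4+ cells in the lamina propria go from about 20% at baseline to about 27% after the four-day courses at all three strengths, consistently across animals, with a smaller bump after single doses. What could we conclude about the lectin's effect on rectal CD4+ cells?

Benzalkonium chloride is a cationic detergent that disrupts cell membranes. As a preservative it's usually used at roughly 0.01–0.02%, so your 2% is at least a hundred times that. Carbopol will bind some, but I'd still expect this gel to injure the single-layered rectal epithelium and recruit immune cells, including CD4+ cells, especially with repeated dosing.

That would give just the pattern you describe: a small bump after one dose, more after four, and no difference across a tenfold range of lectin. A lectin effect that saturates at 0.1% is possible, but every treated biopsy has seen the detergent and no baseline biopsy has. Pairing and blinded counting can't separate the two.

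So you could conclude that dosing with this formulation raises the CD4+ fraction, but you couldn't attribute that to Q-Griffithsin. Check whether 2% is a typo, and if it isn't, reformulate before dosing any animals. Then include gel alone on the same dosing and biopsy schedule, and use the E-cadherin staining to check epithelial integrity.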